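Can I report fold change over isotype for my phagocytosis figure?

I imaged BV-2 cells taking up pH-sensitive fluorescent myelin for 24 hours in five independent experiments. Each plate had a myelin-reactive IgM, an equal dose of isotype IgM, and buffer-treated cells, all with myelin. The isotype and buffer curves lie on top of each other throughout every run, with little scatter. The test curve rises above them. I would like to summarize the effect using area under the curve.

A hasty answer would mark down your fold change to allow for an inhibitory isotype, and would thereby understate your effect. There is no standard discount to apply.

That worry belongs to experiments in which control IgM drags myelin uptake below the level in buffer-treated cells. The denominator then shrinks, and even an inactive antibody can look stimulatory. You say that your isotype and buffer curves coincide in every run, at the dose and over the period you are analysing. Isotype/buffer is therefore about 1, and dividing by either gives essentially the same answer.

Go ahead with fold change over isotype. Subtract background, calculate the areas, and divide test by isotype within each experiment. Take the mean and 95% t interval of the five log ratios, then exponentiate to obtain the fold change and its interval. If that interval is clearly above 1, report enhanced uptake. Keep the buffer curve in the figure and list the ratios against it in the legend, so readers can see that the baselines agree.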